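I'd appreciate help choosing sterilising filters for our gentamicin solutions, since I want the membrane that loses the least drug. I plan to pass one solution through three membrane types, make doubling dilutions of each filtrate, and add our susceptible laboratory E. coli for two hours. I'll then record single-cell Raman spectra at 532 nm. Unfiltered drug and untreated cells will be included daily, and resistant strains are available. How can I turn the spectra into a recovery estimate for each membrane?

Each spectrum records one cell's reaction, and in this strain those reactions differ. Two hours of gentamicin displaces some spectra one way and others the opposite way. Around half look untreated near the minimum inhibitory concentration (MIC), the lowest dose that stops growth. A mean therefore understates the response just where you need to locate an endpoint.

Start with unfiltered drug near and above the MIC. Record about 50 cells per dose and 50 same-day controls, at 15 seconds each. Remove glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract the control mean from every spectrum.

Next, and most importantly, plot the individual treated and control cells on the first two principal components, without mixing doses or days. If they move to one side with a clear mean, try a simple threshold. If they don't move, inspect signal quality and confirm activity by plating.

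If they overshoot the controls at both ends, keep them separate. Label untreated spectra "no effect" and those from inhibitory doses "effect", and train a radial-kernel support vector machine on the full spectra. This classifier does better than a linear one in this strain. At each filtrate dilution, measure five treated cells and five controls, process them identically, and call the tube inhibitory if at least three treated cells show "effect".

Find the greatest dilution factor that still gives that verdict. Approximate recovery is the filtrate's factor divided by the unfiltered solution's factor. If those were 16 and 64, for example, recovery would be about a quarter. Doubling steps cannot resolve small losses, and votes are least dependable just below the MIC, so repeat any one-step difference.

It remains open whether votes locate endpoints better than means. Compare both with growth tests on days kept out of training, including your resistant strains. Calculate recovery with the better method, and buy the membrane that lets the most activity through.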